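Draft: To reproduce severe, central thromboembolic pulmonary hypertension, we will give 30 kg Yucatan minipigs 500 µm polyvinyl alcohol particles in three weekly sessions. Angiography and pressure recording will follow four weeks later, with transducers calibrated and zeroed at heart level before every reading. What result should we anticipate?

Comments: Drift over so many weeks would be the familiar objection, but fresh calibration removes it.

This design chooses a durable material without matching it to the destination. Small grains run through broad channels and stop only in fine ones, however long they last. These particles should therefore produce distal disease, probably with modest hypertension, and the central lesion would be missing.

In young pigs, long silk without clot, beads or drugs gives lasting proximal plugs, probably by tangling, and mean pressure around 50 mmHg at your chosen time. Transfer to Yucatans needs testing.

1. Replace the particles in a pilot group with 15 cm strands of size 0 silk.
2. Flush them individually with saline, allowing 15–30 per session.
3. Treat left, right and left weekly, bypassing the right cranial lobe.
4. Stop above 40, 45 and 50 mmHg, respectively, or earlier for falling output, systemic hypotension or complete occlusion.
5. Verify main and lobar plugs at four weeks before enrolling more animals.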